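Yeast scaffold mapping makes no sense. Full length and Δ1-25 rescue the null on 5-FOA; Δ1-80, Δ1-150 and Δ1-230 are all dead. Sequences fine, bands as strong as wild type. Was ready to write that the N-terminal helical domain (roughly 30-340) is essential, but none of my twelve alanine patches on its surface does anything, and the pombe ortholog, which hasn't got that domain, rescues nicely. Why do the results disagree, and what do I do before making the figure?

My best bet is that the domain is dispensable, and your dead deletions fail because they leave part of it behind. Δ1-25 stops short of the domain, whereas the other three cut into it, exposing hydrophobic core that could misfold and disable the rest of the protein. That would explain the harmless surface patches and the pombe rescue. Strong bands show abundance, but not folding.

The missing experiment is to remove the whole domain. Use the AlphaFold model and pombe alignment to choose two or three starts in the linker after the last helix, around 340-355 if the structure allows. Keep the same promoter, tag and CEN vector, and shuffle them alongside full length, empty vector, Δ1-150 and pombe. Spot serial dilutions at 25, 30 and 37 °C to catch partial rescue. If a clean deletion grows, the domain is not essential.

While cloning, compare supernatant and pellet from native lysates of full length and the dead deletions, using strains that still carry the covering plasmid. A shift into the pellet, or abnormal GFP foci, would support misfolding, although a soluble protein can still be misfolded.

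If the clean deletions are expressed but dead, your protein may really need the domain while pombe manages another way. Twelve patches can miss a site or be too mild to break a broad interface, so combine neighboring patches or try charge reversals at conserved positions. Also check that pombe rescues at native expression, since overexpression can bypass a requirement. Less likely, a short essential motif lies within 26-80, which all three dead constructs lack. Adding 1-80 back to the clean deletion would test that.

Hold off on writing "essential". For now, the data show that residues 1-25 are dispensable and that truncations within the domain fail to complement. In the figure, draw the endpoints against the domain boundaries and include the clean deletion, pombe and the blot.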